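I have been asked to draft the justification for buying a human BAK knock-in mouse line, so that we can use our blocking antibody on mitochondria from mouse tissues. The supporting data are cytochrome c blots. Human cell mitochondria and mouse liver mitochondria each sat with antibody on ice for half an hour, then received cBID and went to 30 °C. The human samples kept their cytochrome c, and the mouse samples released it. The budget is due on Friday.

First I need the mouse experiment repeated with the antibody given time at 30 °C before any cBID goes in. The whole purchase rests on that negative result. Mouse BAK might simply bind slowly and still be mostly free when it leaves the ice. Activation would then outrun binding and could destroy the epitope, and released cytochrome c cannot be put back. The human lanes say nothing about that race in mouse.

I'll request 5 µg antibody per 50 µL for 30 minutes, on ice and at 30 °C, for both species, followed by cBID. Equally warmed tubes without cBID, with and without antibody, will reveal any release caused by the handling. A native gel after each pre-incubation should show whether binding and protection rise together. If protection is partial, we lengthen the incubation until binding levels off, then add more antibody.

If warming gives a good block, ordinary mice may serve. If it fails, the case for the knock-in is stronger. For now, my draft will call mouse reactivity unresolved.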